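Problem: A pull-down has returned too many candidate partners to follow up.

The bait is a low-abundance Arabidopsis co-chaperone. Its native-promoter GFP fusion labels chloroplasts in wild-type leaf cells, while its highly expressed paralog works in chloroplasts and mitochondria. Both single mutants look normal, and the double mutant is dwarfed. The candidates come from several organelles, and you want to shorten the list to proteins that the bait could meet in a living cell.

Caution: Filtering on the existing images could discard real mitochondrial partners. A scarce protein can be invisible in one of its compartments while a plentiful, redundant paralog is present, and raising the laser power may not uncover it. The dwarfed double mutant points to such redundancy.

Remedy: Settle the bait's locations before cutting the list.

1. Put the same native-promoter construct into protoplasts from wild type and a verified single knockout of the paralog. This comparison matters most, because the promoter stays constant.
2. Transfect additional wild-type cells with a UBIQUITIN10-driven version.
3. After about 24 hours, image with identical settings for both genotypes, exposing for mitochondria. Score overlap with a mitochondrial dye in single optical sections, using dye-only cells for background and the tagged paralog as a positive control.

Decision: Keep mitochondrial candidates if both the knockout and overexpression reveal the bait there. Give them lower priority if only overexpression does, since that may be mistargeting. Detection in a mutant does not measure the wild-type pool, so look for the bait in wild-type mitochondrial proteomics too.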